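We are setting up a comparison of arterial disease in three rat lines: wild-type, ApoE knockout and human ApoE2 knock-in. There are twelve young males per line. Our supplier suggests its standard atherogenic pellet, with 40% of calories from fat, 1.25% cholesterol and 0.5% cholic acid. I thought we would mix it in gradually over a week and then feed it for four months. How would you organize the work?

A pellet that wild-type rats tolerate for months can be fatal to every ApoE knockout in under two weeks, and yours, at about 21% fat by weight, is that kind. Death comes suddenly, seemingly from pulmonary edema. ApoE2 rats can die about as quickly, with fat emboli. You cannot count on gradual mixing to protect either line.

First decide whether chow will do, since knockouts develop mild root lesions on it by six months old. If it will not, try a 15% fat version in a few rats from each vulnerable line for a minimum of four weeks. The warning rests on limited evidence and results elsewhere are mixed, so you need this check in your own animals.

Look at breathing and activity at least twice a day from the outset, euthanizing any rat in respiratory distress. Sample lipids before feeding, around day five and every week, and return to chow if they keep climbing sharply. Examine any casualty promptly, and drop the diet if there is edema or embolism.

Then run the comparison on aortic root plaque, with chow controls for all three lines and continued observation.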